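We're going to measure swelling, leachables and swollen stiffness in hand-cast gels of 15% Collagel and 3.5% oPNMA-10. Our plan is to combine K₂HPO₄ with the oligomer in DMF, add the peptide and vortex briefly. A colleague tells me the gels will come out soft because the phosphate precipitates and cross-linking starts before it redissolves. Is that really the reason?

That explanation is possible, but unproven. You can work out the procedure from what is known. Concentrated phosphate forms a white precipitate in peptide solution, and thorough mixing clears it. Briefly mixing peptide into combined phosphate and oligomer gives weaker gels than premixing peptide and phosphate. It follows that, whatever the mechanism, your plan would have you characterizing a needlessly soft material. So add 40 µL of 0.87 M K₂HPO₄ to 160 µL of 37.5% peptide, mix for at least 30 s until clear, and add 200 µL of 7% oligomer last.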